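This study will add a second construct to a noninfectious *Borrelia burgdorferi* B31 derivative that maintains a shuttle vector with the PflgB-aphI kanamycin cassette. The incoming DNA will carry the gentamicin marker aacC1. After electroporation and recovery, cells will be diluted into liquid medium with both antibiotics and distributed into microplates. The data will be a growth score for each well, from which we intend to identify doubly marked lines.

A positive well arises whenever any cell in it can multiply at the dose supplied, whether or not that cell took up DNA. In sparse liquid culture, this type of recipient grows at the customary 40 µg/mL gentamicin and needs about 80 to stop it, some four times the requirement of strains with unrelated markers. Scores collected at 40 could therefore count recipients as transformants.

The dose will be fixed before transformation. We will expose the recipient, its unmarked ancestor and an aacC1 strain to twofold steps from 10 to 320 µg/mL, using the selection's density, medium and duration. Any motile spirochete under dark field after at least four days will count as growth.

If 40 stops the recipient, we will retain it. If not, our first attempt will use at least 80, and no less than the lowest inhibitory dose, provided the aacC1 strain grows there. Kanamycin will remain at 200 µg/mL. We will accept a line only when the parallel no-DNA control stays negative and PCR detects the new marker.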